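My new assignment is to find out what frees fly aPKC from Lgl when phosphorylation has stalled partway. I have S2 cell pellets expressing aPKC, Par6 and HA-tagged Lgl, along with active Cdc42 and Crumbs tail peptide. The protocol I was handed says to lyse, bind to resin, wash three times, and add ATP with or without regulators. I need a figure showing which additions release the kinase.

I should load the washed resin with ADP and magnesium before adding any ATP. The stalled kinase probably holds ADP, which my washes could remove. ATP would then enter unhindered, and I would wrongly dismiss the regulators or go hunting for a lost partner.

I'll split the resin in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, giving one half 10 µM ADP. A pilot will tell me when extra loading time stops reducing release by ATP. After that, I must avoid plain buffer washes.

Each half needs tubes with buffer, 100 µM ATP, regulators, and ATP plus regulators. I'll use 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, and try each regulator separately too. Since ADP competes with ATP, their proportions must match between loaded comparisons.

I'll follow aPKC per Lgl, relative to time zero, for 15 minutes at 16 °C. I expect loaded complexes to need both ATP and regulators. My legend can claim regulated disassembly if they do, but faster ADP departure would need its own measurement.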